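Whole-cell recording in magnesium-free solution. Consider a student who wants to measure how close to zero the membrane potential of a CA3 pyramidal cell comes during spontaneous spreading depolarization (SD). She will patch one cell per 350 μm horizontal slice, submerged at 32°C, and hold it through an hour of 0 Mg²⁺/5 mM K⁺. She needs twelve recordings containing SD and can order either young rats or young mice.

Her success depends heavily on two choices made before any cell is patched. She should use C57BL/6 mice of either sex, about three to five weeks old, and a chamber that carries solution both over and under the slice. About 80% of these slices develop SD within the hour.

A conventional patch chamber, with the slice resting on a coverslip, perfuses only the upper surface and lowers that figure to about 20%. Young male Sprague–Dawley rats are a poor choice even with dual flow: most of their slices produce seizure-like events, but SD is scarce or absent.

The workload follows from a simple relation:

Stable recordings needed = SD recordings wanted ÷ fraction of slices developing SD.

Twelve events therefore cost about fifteen hour-long mouse recordings with dual flow, or about sixty with one-sided flow, before allowing for lost seals.

A slice usually gives a single SD, with an onset that averages half an hour but cannot be predicted. The cell should be patched before wash-in, with a nearby DC electrode to confirm the slow negative shift. She should schedule at least fifteen stable recordings from mouse slices under dual flow.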